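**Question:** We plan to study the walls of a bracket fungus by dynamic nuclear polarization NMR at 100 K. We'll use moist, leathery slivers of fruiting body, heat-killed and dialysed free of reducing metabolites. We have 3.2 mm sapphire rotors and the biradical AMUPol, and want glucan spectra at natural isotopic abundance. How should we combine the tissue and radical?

**Best answer:** People usually worry about cells reducing the radical, but your killed, dialysed tissue has lost its reductants.

I'd think more about asking a dissolved agent to work throughout a compact solid. Anything it can't reach behaves as though untreated. Antibiotics can look useless against bacteria inside catheter pieces implanted under rodent skin, probably because tissue plugs the tubes, and splitting the pieces beforehand can reveal the activity.

Your wall polymers may be as sheltered as those bacteria, leaving you with feeble spectra and the impression that unlabelled material is hopeless. For fruiting bodies that is only a suspicion. In mycelium, on evidence from one species, mixing can give no enhancement at any duration, while grinding in the radical solution gives around 30-fold.

Start by grinding 5 mg for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). Simply stir a second portion. Compare their microwave on/off ratios at the wall's 99–105 ppm peaks, since glycerol enhancement doesn't report on the wall. If access is limiting, the ground portion should do clearly better, and you should grind the rest.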